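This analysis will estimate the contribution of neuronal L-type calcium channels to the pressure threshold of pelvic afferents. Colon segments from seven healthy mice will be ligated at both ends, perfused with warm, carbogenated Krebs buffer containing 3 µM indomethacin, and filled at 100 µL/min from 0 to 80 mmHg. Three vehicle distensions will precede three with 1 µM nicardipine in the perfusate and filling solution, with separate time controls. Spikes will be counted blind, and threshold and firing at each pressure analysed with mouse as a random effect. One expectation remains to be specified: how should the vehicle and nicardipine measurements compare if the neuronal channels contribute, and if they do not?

The simple expectation is that nicardipine raises threshold and reduces firing if neuronal L-type channels contribute, and changes nothing otherwise. That requires the mechanical stimulus at each pressure to stay constant.

However, colonic smooth muscle depends on L-type channels for tone and contraction. Nicardipine inhibits these at roughly nanomolar to tens of nanomolar concentrations, so 1 µM should block most of that activity. Neuronal channels, particularly CaV1.3 at negative resting potentials, are generally less sensitive. The muscle effect will therefore be near saturation at least as early as the neuronal one. Indomethacin reduces prostaglandin production but does not paralyse the muscle.

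A segment holding roughly a few hundred microlitres takes a few minutes to fill at 100 µL/min, ample time for contractions during vehicle ramps. These can generate pressures of several to tens of mmHg, comparable to the thresholds of many pelvic afferents. Nicardipine removes this active tension, tending to reduce firing. It also lets the colon hold more at a given pressure, increasing stretch and slowing the pressure rise. A 20% larger radius, for illustration, means 20% more wall tension at equal pressure and 44% more volume. These opposing effects are greatest near threshold and could easily match a modest neuronal contribution. Time controls capture drift but none of this.

Consequently, no comparison of vehicle and nicardipine in this design distinguishes the two hypotheses. Threshold and firing are likely to change even without a neuronal contribution, plausibly with less low-pressure firing, while no change could reflect cancellation. Pressure–volume curves and diameter should be recorded, and nicardipine tested after the muscle has been relaxed by a route independent of calcium channels, with confirmation that it causes no further mechanical change. Sensory neuron-specific channel deletion would be cleaner. Only with matched mechanics would a higher threshold and reduced firing support a neuronal contribution.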